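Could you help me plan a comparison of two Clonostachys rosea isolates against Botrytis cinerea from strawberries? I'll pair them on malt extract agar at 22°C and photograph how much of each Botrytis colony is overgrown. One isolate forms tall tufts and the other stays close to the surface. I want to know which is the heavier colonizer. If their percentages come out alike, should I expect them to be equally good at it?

Matching percentages would leave that open, because an overhead image records neither thickness nor buried growth. In Trichoderma, a strain with thicker aerial growth can colonize more heavily while appearing to cover the same area. That rests on limited evidence from an engineered strain against Alternaria and Fusarium, so treat it as a risk to check in Clonostachys.

1. Keep scoring coverage, and prepare three or four plates per isolate, with spares for sections if you want to locate the growth.
2. Five days after adding Clonostachys, photograph the plates and use image analysis, which might reveal small differences in area.
3. Harvest each entire Botrytis colony, including the overlying Clonostachys, and extract its DNA. This destroys the culture.
4. Count Clonostachys copies per colony by absolute qPCR, using a validated assay with specific primers and standards of known copy number.

Spores and dead cells also supply DNA, so if extra copies coincide with sporulation, harvest earlier before attributing them to hyphae. If the measures agree, use coverage routinely for these isolates on this host at this time point. Otherwise, report both.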